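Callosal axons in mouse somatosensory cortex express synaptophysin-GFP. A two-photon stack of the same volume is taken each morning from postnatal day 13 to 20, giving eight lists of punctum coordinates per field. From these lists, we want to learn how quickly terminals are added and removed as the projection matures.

The usual approach matches coordinates overnight, wrongly assuming that survivors stay put. Developing puncta, even large ones, move, split and merge within minutes.

Suppose G puncta appear, L disappear and M relocate beyond matching range within the volume. Matching reports G + M gains and L + M losses. Both are inflated, probably most in younger pups, though by an unmeasured amount.

Subtracting cancels M, leaving G − L, the change in count. Daily stacks therefore support net density change, (N₂ − N₁)/volume. To follow individuals, acquire stacks every 30 seconds.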